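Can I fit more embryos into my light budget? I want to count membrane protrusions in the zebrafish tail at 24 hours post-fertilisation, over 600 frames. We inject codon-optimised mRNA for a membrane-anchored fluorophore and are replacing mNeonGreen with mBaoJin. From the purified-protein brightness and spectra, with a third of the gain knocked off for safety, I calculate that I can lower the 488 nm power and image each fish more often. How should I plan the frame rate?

Your brightness figure comes from purified protein, whereas your signal comes from whatever an embryo has folded, matured and retained in one day. Under your conditions mBaoJin is dimmer than mNeonGreen, so the power must go up. StayGold-E138D needs about double, and even mStayGold only breaks even. The cause is unsettled, but a discounted calculation can still miss the requirement twofold. Thin protrusions would vanish first, lowering your counts.

Settle power before frame rate. Inject about 40 pg of either green mRNA together with 40 pg of mScarlet3 mRNA, all with the same anchor. Image around 20 fish per construct identically, subtract laser-off backgrounds, and obtain a green/red ratio per fish. Below saturation, use:

new power = old power × (mean mNeonGreen ratio ÷ mean mBaoJin ratio).

Your real gain is photostability, but the evidence is limited to one confocal. Run triplicate 600-frame pilots at matched starting signal and the same scan area, then choose a frame rate that keeps protrusions visible. If you can still change constructs, take mStayGold.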